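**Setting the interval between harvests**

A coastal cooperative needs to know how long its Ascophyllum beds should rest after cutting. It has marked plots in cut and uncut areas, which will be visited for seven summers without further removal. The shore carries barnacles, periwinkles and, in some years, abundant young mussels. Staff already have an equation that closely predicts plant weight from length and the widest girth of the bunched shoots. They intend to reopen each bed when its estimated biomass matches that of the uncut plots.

A recovery curve built on that equation could reopen a bed too early. Mussels lodged in the canopy count as seaweed, and a tenth more girth adds about a fifth to predicted weight. Uncut plots cannot be relied on to cancel the error, because settlement is patchy. Freeing the shoots from byssus threads is no remedy, since it snaps off the regrowth being measured.

Base the curve on a measurement that survives a heavy settlement. From the first summer, take each plant's length (L) and the circumference around all its shoots 2–3 cm above the holdfast (c). Measure about 200 plants outside the plots likewise, including previously cut ones, then clean and weigh them. Fit ln(weight) = a + b ln(L × c), using a separate length equation for plants of 2–10 cm. Back-transform with a bias correction and compare totals per square metre.

Individual predictions will be noisier, so decide the resting period from plot totals. The size of the mussel effect is not established. Record fouling and check whether apparent recovery tracks it.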